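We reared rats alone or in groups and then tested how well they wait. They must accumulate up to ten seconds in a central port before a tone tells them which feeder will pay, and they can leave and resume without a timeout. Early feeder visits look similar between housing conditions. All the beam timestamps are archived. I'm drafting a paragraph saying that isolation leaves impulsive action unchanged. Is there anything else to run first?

So far, you can say only that completed premature responses did not detectably differ. A rat that pulls out, checks itself and goes back never reaches a feeder. Such incomplete responses are usually several times more numerous and can expose a difference that feeder counts miss.

Return to the timestamps and label each pre-tone exit. Call it an initiation if the rat returns quickly without visiting a feeder, and a false alarm if it enters a feeder before the tone. Set limits for beam flicker and long absences while blind to housing, checking video if you have it.

For each rat, divide both counts by its trials, leaving out correction trials and keeping multiple events within a trial. Choose a split between short and long holds in advance, then plot both rates against scheduled hold. Test housing, hold length and their interaction, allowing for sex and repeated measures, and check for extreme animals. Differences are most likely at long holds.

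Build your paragraph on both outcomes, whatever they show. If initiations rise, you will need an independent activity measure to assess whether hyperactivity contributes.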